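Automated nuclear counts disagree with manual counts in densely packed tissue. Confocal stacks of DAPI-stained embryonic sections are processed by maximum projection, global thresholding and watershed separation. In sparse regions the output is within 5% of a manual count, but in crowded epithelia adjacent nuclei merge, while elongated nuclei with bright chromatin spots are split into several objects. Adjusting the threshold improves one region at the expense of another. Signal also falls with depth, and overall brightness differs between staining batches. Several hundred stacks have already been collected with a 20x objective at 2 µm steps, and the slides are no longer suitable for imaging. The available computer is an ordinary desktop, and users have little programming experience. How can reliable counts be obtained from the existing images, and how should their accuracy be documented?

Reliable counts should be recoverable by replacing projection and thresholding with Cellpose, a free segmentation program with a graphical interface. Projection superimposes nuclei from different depths, which no threshold can undo. Because 2 µm steps sample each nucleus only a few times, segment the slices in 2D and stitch the outlines into 3D objects.

Start with a few representative stacks. Normalize each slice to its 1st and 99th intensity percentiles to reduce depth and batch differences, excluding empty slices, where this amplifies noise. If chromatin spots cause splitting, apply a Gaussian blur of about one pixel. Set the diameter from measured nuclei and try a stitch threshold of 0.3, raising it if stacked nuclei join and lowering it if single nuclei break between slices.

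If errors persist, correct 10 to 20 crops in the interface and retrain, including crowded epithelia, elongated nuclei and dim slices. The smaller Cellpose 3 models are practical without a graphics card. Freeze the settings and process whole folders overnight with a single command. StarDist in Fiji is easier to install and suits oval nuclei, but its 2D detections need linking with TrackMate. Where outlines remain unreliable, count systematically sampled volumes by hand using an optical disector. Exclude depths where even a person cannot distinguish nuclei, using the same criterion throughout.

For validation, reserve about 30 regions of 100 nuclei each from embryos not used in training, covering all densities, depths, batches and experimental groups. Mark nuclei through the slices in Fiji's Cell Counter, blind to group and automated result, with a fixed border rule. Have a second person count a subset to establish human agreement.

Set the acceptance criterion beforehand, for example bias below 5% in sparse tissue and 10% in crowded tissue. Report Bland-Altman bias and limits of agreement, plus precision and recall, since merges and splits can cancel in totals. Above all, check that error is similar between experimental groups. Archive the model, software version, settings and example overlays.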